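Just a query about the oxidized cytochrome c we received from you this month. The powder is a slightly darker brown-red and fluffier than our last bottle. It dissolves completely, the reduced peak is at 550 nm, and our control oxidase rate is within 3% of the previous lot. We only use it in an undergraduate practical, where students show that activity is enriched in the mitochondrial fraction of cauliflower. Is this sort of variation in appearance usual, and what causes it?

Yes, that variation is usual, and your cytochrome c is fine to use. Complete dissolution, a reduced peak at 550 nm and a rate within 3% of the previous lot are just what you'd want to see.

The difference generally comes from freeze-drying. Small changes in solution concentration, freezing rate and residual moisture alter how the powder packs and scatters light, which affects both texture and shade. Slight differences in the proportion of reduced protein can also shift the color.

Run the practical as usual, measuring the powder by weight since it may be bulkier. Store it dry at minus 20 °C, and let the bottle reach room temperature before opening to keep condensation out.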